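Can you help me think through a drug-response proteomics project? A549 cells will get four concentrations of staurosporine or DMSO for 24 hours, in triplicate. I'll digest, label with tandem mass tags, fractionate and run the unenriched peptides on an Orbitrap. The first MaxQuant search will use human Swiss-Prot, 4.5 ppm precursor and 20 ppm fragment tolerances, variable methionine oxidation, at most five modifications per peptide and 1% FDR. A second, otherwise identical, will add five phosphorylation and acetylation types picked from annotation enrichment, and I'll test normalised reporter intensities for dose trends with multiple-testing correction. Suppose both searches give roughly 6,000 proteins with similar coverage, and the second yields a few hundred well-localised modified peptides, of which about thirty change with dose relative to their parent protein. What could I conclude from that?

I first wonder whether the larger search has cost real identifications. Extra modifications give each spectrum more candidates, raising the score needed for 1% FDR. But a substantial loss would show up as fewer proteins or poorer coverage, and both searches agree. A few hundred modified peptides is also a reasonable yield without enrichment. False matches may be commoner within that subset, so I would inspect the thirty spectra, but they are unlikely to account for most well-localised hits.

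The reporter ions respond to everything isolated with a precursor, so could other peptides supply the trends? Co-isolation usually flattens changes. It could make a weak peptide appear to move against a strongly changing parent, which I would check through isolation purity and the two separate dose curves. If modification levels were unchanged, though, I would expect most peptides to track their proteins and few to survive correction.

I also remember that 24 hours of staurosporine inhibits many kinases and triggers apoptosis at higher doses. Phosphatase activity, caspase cleavage and cell-cycle shifts can therefore all contribute, which limits what I can say about mechanism.

I would conclude that the expanded search added modification information at little cost to protein identification, and that about thirty modified peptides show dose-associated changes beyond their proteins' abundance. They are credible candidates from the abundant end of the proteome, without being established direct kinase targets or a pathway-wide survey. I would confirm the best by targeted measurement at an early time point.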